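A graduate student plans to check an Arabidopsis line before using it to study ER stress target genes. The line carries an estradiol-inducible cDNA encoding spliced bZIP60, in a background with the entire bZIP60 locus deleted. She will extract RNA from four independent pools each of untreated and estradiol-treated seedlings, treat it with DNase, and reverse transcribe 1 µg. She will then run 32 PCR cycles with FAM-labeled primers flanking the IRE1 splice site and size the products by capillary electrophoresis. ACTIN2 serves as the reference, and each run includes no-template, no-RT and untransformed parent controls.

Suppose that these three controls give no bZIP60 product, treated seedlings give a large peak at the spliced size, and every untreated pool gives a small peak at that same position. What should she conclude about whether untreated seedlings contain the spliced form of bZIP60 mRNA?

The first thing to establish is which templates these seedlings can make. In a wild-type plant, IRE1 removes 23 nucleotides from bZIP60 mRNA, and a small spliced peak might suggest mild ER stress. Here the whole native locus is gone, and the transgene already lacks those nucleotides. Any transcript it produces will have the spliced sequence, whether or not IRE1 is active. There is also no unspliced product that could form a heteroduplex or be mistaken for the shorter form.

Could the peak come from something other than RNA? Transgene DNA would give exactly the same size, since it is a cDNA copy, so that is a serious candidate. However, the samples were treated with DNase, and the no-RT controls are blank. Contaminated reagents should show up in the no-template control, and priming on an unrelated transcript should show up in the parent. Occasional carryover from a treated sample is possible in principle, but it would be unlikely to hit all four untreated pools while sparing every control.

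Now consider how little RNA is needed. Thirty-two cycles give up to about four billionfold amplification, and fluorescent capillary detection is very sensitive, so tens to hundreds of starting molecules can plausibly give a peak. A microgram of RNA represents something like a hundred thousand cells. Even if only a tenth of the cDNA enters the PCR, an average well below one transcript per cell could be detected. Estradiol-inducible promoters need not be perfectly silent, and a slight leak would easily supply that much.

This sensitivity does not make the signal false, but it does limit what peak height means. The treated reaction may be approaching its plateau by cycle 32, as may ACTIN2, so the ratio of the peaks could considerably understate the induction. Nor does detecting the transcript show that enough protein is made to activate target genes.

She should conclude, with high confidence, that the untreated seedlings do contain a low level of spliced-form bZIP60 mRNA, most likely from leaky transcription of the transgene. It is not evidence of IRE1 activity or ER stress. When she studies target genes, she should keep the untransformed parent as her bZIP60-free baseline.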